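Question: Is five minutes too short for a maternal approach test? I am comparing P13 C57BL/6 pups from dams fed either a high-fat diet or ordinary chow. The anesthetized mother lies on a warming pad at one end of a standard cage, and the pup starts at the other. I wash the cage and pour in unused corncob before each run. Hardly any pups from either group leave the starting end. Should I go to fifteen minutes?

Best answer: Change the bedding first. Your pups are probably freezing because the floor is unfamiliar, and the mother's smell alone may not overcome that. Stir 30 cc of dirty bedding from that litter's home cage into 100 cc of clean corncob, and scatter it uniformly so no patch lures them away. After each pup, wash and dry the cage and put down more of the same mix. The proportions haven't been optimized, so try them on untreated pups from several litters. Extend the trial only if they walk but arrive late.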